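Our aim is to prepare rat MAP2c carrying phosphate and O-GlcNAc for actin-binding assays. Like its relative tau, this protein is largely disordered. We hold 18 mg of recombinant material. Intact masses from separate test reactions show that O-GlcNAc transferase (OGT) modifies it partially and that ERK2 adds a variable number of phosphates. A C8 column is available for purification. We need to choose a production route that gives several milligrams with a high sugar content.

The provisional route is glycosylation, enrichment, recycling and finally phosphorylation. With tau, using the kinase first modestly helps OGT but eliminates detectable sugar enrichment on C8, probably because mixed phosphoforms mask the retention shift. Using it last barely affects the phosphate total. These behaviors are not established for MAP2c, so two small-scale checks will precede production.

The first and decisive check concerns separation. We will glycosylate unphosphorylated MAP2c, collect narrow C8 fractions and divide each fraction's mass gain by 203 Da. A reproducible trend in GlcNAc count across the peak, larger than the measurement error, will count as enrichment. A flat profile will send us to another column or separation method.

The second check concerns the kinase. Enriched and unglycosylated samples will receive identical ERK2 treatment, and their additional mass gains will be divided by 80 Da to compare phosphate counts.

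If enrichment works and the counts are similar, we will scale up, returning desalted, sugar-poor fractions to OGT and C8 once. We will phosphorylate the combined rich fractions, retain the whole product and report it as a mixture with measured mean modification counts.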